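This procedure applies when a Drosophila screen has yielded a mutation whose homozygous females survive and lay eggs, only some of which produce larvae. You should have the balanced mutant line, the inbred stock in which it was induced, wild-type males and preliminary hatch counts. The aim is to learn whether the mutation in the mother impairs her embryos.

1. Cross mutant, parental and balancer-sister females to the same wild-type stock. Inbred parents can hatch poorly, while sisters mask recessive defects. How often this happens is uncertain, so measure both.

2. If the controls disagree, assign mitotic cycles by DAPI about 50 and 90 minutes after laying, because equal hatching can hide different failures.

3. Compare genotypes before and after removing the parent's arrest stage from all three, which sets the background aside.

4. Accept an effect if the controls converge and the mutant differs from both. Same-stage defects need outcrossing or rescue, because exclusion removes both.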